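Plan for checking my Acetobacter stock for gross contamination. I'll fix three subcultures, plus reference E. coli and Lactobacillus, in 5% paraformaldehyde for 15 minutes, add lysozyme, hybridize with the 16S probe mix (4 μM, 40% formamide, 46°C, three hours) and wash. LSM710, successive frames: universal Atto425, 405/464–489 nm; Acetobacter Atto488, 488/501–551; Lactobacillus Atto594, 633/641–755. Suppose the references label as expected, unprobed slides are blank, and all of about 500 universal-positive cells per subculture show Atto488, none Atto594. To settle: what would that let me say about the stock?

The universal probe supplies the denominator, so a bacterial contaminant should appear as an Atto425-positive cell lacking Atto488, with Atto594 as well if it is Lactobacillus. Blank unprobed slides exclude autofluorescence as the source of the signal.

Could the universal dye bleed into the Atto488 channel and make every cell look like Acetobacter? That would require appreciable excitation of Atto425 during the 488 nm frame. It absorbs very little there, and the frames are successive, so its emission under the 405 nm laser is not collected in that image. The references also test this directly: E. coli and Lactobacillus both carry the universal probe, yet neither appears in the Atto488 channel. Bleed-through therefore does not explain the result.

The Lactobacillus reference also shows that lysozyme lets the probes into those Gram-positive cells and that Atto594 is detectable with the 633 nm line. The absence of that signal in the subcultures is a meaningful negative.

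With no exceptions among n cells, the upper 95% confidence limit is roughly 3/n. For 500 cells, that is about 0.6% per subculture. Pooling all 1,500 gives about 0.2%, if the three are treated as equivalent samples of the stock. A contaminant making up 5% of the cells would have contributed about 25 per subculture, so gross contamination would have been obvious. The identification is at the genus level, and the count sets a limit on contamination without proving absolute purity, which is all this check needs.

I can say that the stock grows as Acetobacter with no evidence of gross bacterial contamination. All of about 1,500 bacteria scored were Acetobacter-positive, no Lactobacillus was detected, and other probe-detectable bacteria make up less than roughly 0.6% of each subculture. The stock passes the check.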